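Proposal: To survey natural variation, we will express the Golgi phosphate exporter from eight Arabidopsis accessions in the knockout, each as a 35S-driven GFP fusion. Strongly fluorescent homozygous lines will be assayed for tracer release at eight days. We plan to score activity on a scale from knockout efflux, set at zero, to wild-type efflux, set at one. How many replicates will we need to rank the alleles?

Review: The ranking assumes that variants keep their natural differences when all are made in bulk. Yet an oversupplied protein can act where or when it normally wouldn't, swamping the contrast of interest. In bacterial sensors, too much of the activator BjaR drives transcription without inducer, narrowing the gap between off and on.

Your equivalent of that unwanted activity is probably export across the plasma membrane, which a faint fraction of this transporter reaches when overexpressed. An active allele could therefore score zero or below, just like a dead one. No number of replicates would separate them.

Because too much exporter can raise efflux as far as having none, your scale is only interpretable at native expression. Neither rescued growth nor bright Golgi puncta will certify a line. Make at least two native-promoter lines per allele, check transcripts against wild type, and include both reference genotypes in every run. Analyse any 35S lines separately, as gain-of-function experiments. Then set replicate numbers from the variation between lines and between runs in a pilot with the native-promoter material.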